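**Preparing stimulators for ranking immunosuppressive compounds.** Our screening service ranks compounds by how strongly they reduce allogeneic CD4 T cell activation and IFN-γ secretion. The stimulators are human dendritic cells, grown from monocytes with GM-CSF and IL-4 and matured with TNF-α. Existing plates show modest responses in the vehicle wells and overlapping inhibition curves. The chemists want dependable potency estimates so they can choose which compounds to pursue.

The usual shortcut is to add TNF-α to the differentiation flask, but the IL-4 left there opposes maturation. The weaker stimulators may elicit half as much IFN-γ or less, narrowing the range available for measuring inhibition.

1. Gather attached and floating immature cells, spin them down and discard the supernatant, which holds most of the IL-4.
2. Give two or three generous washes in cytokine-free RPMI. This step matters most, because even 1 ng/mL IL-4 impairs CCR7 induction.
3. Incubate for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Omit IL-4, since identity and viability hold without it.
4. Check CCR7 and CD25 beside CD83, because CD83 alone can pass poorly matured batches.
5. Initially, test each donor's stimulators matured with and without IL-4 against the same responders. The supporting evidence is from a single laboratory, and the gain varies by donor.
6. Repeat the compound titrations once vehicle responses stand well above T cells alone, because a narrow window makes potency estimates unstable.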